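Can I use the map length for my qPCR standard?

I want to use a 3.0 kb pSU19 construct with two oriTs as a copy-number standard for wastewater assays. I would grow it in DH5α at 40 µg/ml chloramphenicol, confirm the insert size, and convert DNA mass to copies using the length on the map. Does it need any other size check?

Trusting the map could overstate your copies by up to about 40%. At that dose in E. coli, paired-oriT pSU plasmids can gain 1.3 kb of host IS10 in front of cat while the insert still looks right. Your molecules would then be 4.3 kb, and 4.3/3.0 is about 1.43.

Chloramphenicol pressure makes that form build up, so transform onto 10 µg/ml and stay there for the starter and the prep culture. Dropping only to 25 µg/ml won't do, as insertion occurs there too.

Then digest the final prep beside your original DNA, cutting the insert away from the vector. The vector should be 2.3 kb, with nothing near 3.5 kb. If you see the larger band, confirm IS10 by sequencing upstream of cat, and try a new prep from an unaffected colony at 10 µg/ml first.

Once a batch passes, calculate copies as mass in grams × 6.022 × 10²³ / (3,000 × 660), and make your dilutions from that batch.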